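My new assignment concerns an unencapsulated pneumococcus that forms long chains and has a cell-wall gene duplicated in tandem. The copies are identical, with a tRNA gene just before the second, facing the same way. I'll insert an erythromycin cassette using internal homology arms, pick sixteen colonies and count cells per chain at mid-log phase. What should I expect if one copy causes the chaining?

Any forecast of eight short-chained clones treats two possible events as equally recoverable. But knowing the possibilities doesn't give me their frequencies, and a sample can lack one altogether.

Unless a terminator intervenes, transcription from the tRNA gene could make copy two the culprit. If my cassettes all sit in copy one, I'll see sixteen long-chained cultures and be tempted to dismiss the gene.

So I can't predict a split. Identical copies can give grossly unequal numbers of knockouts, leaving the causal one untouched. Why is unknown, and evidence from a single locus doesn't make high expression a predictor.

I'll draw the colonies from independent transformations, locate every cassette by PCR anchored outside the duplication or across its junction, and verify that both repeats persist. If copy two is missing, I'll try a junction-specific homology arm before saying anything about its role in chaining.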